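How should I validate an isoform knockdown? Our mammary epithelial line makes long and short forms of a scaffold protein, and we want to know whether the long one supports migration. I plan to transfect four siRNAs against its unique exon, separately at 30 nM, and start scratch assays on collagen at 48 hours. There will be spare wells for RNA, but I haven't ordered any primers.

**Best answer:** You are knocking out of balance two products of one gene, and your interpretation needs the second to hold still. A reagent's specificity tells you what it attacks directly. It says little about how the cell's related products respond afterwards, whether through compensation, which is an unproven explanation, or some other indirect route.

Your short form is the exposed one. If it rises, slower migration might come from an excess of it. If it falls, you might be seeing the loss of both forms. With only a long-form assay, you'd credit either result to the long form.

An siRNA matching one isoform often does move the others, reproducibly, though usually by less than its target. Some siRNAs raise them and some lower them, so expect a skewed ratio and measure it for each of your four.

Order primers for the long form, the short form and a shared region. Run all three on every siRNA and a non-targeting control, in three independent transfections, adding a second control transfection to gauge noise. Report long, short and long/short relative to control. Keep siRNAs that lower the long form both absolutely and relative to the short, and trust the migration result most if it persists whichever way the short form goes.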